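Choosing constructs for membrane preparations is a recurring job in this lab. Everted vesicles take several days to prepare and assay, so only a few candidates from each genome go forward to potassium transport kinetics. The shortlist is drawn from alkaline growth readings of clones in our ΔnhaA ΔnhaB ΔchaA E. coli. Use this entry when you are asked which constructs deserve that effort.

Base the shortlist on 24-hour growth at pH 8.0 without added KCl.

1. Buffer tryptone–yeast extract broth with 100 mM HEPES–Tris. Extra potassium lets inactive clones grow, wasting preparations.
2. Do not suppress background by using KCl at pH 8.5, because you may discard real antiporters.
3. Incubate for the full day at 37 °C, since rescue can start late.
4. Advance growers only if a known K⁺/H⁺ antiporter grows and both empty-vector and Na⁺(Li⁺)-only controls fail, as these conditions are lightly validated.
5. Recheck rejects with 87 mM KCl, which low-affinity transporters might need.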